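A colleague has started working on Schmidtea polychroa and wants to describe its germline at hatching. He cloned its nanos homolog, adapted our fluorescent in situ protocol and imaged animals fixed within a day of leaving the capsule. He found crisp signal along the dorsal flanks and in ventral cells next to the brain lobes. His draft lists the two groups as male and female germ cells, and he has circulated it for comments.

The cells next to the brain lobes are the ones to question. In newly hatched sexual Schmidtea mediterranea, some 60% of nanos-expressing cells in that position have no piwi-1, which makes a nanos-only female count about two and a half times too high. Dorsolateral counts escape the problem. The extra cells are probably somatic, perhaps neurons, although only their location suggests a neural identity.

His species may or may not share this pattern, so he must not simply multiply by 0.4. He should make a probe for its piwi-1 homolog and combine it with nanos and DAPI in hatchlings of the same age. After excluding the eyes, he should count nuclei ringed by both signals within one confocal plane, keeping the regions apart and noting nanos-only cells separately. Negative calls are credible only where neoblasts at that depth stain strongly, and the flank cells offer a further check.

Using klf4l would be no shortcut, as it misses close to half of the female germ cells in S. mediterranea hatchlings. The draft should await the double stain.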